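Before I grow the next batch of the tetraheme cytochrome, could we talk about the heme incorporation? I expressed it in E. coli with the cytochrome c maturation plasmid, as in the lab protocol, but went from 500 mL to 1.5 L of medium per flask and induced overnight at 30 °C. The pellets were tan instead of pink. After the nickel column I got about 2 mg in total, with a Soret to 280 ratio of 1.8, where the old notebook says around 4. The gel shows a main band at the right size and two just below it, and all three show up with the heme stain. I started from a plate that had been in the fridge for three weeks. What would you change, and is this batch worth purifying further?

I'd regrow, going back to 500 mL per flask. Tripling the volume changes aeration considerably and is the likeliest cause of poor maturation. Tan pellets show that the trouble began before purification.

1. Restore the original flask size and shaking speed, and scale up with more flasks.
2. Transform freshly with both antibiotics present, since old plates often express poorly and the maturation plasmid can be lost.
3. Use the notebook's induction conditions. If those were also overnight at 30 °C, compare 20 to 25 °C with less inducer (10 to 50 µM if IPTG), so heme attachment keeps pace.
4. Purify cold and promptly with protease inhibitors. The lower bands carry heme, so they are probably clipped protein or forms missing some hemes.

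Try small cultures first at the same fill ratio, and scale up whichever gives a pink pellet and one heme-stained band. If all stay tan, add 0.5 mM aminolevulinic acid and about 50 µM iron, and check the maturation plasmid by digest.

This batch isn't worth much effort, because the ratio suggests under 1 mg of good protein before losses, and such similar species separate poorly. Keep it for pilot assays and get an intact mass: deficits in steps of about 616 Da mean missing hemes, while other losses point to proteolysis.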